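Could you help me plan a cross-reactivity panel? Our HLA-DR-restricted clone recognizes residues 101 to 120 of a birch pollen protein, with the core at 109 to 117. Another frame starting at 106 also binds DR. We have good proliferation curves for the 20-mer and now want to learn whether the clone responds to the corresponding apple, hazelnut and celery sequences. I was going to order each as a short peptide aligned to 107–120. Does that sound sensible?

Order the panel aligned to 105–120, with each species' own flank. Residues 105 and 106 are P-4 and P-3, counting back from the core. Although 107–120 retains the conventional backbone contacts, those two extra residues can contribute severalfold to potency. Without them, a weak but real food response could look negative.

Keep 106 despite the other frame. Binding alone doesn't show that it competes, and removing it may cost more than it gains. Don't substitute a shared glycine spacer, which only partly replaces a useful flank, or strengthen the core anchors, which can impair recognition.

First validate the length using birch. Titrate the parent beside versions starting at 105, 106 and 107, plus one with glycines at 105 and 106. Match their C-termini and terminal chemistry. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and require both EC50 and maximum to be preserved across repeats. This check matters because the default comes mainly from one mouse epitope.

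Then titrate the food peptides alongside birch at the validated length and compare both parameters.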